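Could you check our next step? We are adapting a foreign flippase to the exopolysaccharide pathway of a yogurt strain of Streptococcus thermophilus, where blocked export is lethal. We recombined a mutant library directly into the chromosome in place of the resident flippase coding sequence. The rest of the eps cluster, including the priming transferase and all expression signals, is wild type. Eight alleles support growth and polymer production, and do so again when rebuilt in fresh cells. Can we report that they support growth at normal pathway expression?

The usual approach is to accept rescue after retransformation, which can mislead when the initiating enzyme was driven by an inducible promoter. Weak variants may survive there yet fail under native control, even if polymer yield with the native flippase looks nearly normal.

Your priming transferase, however, kept its own regulation, and each allele was selected at native dosage. You have already tested the condition you care about, so no second background is needed. Report all eight as supporting growth, and go on to describe their yields, colony sizes and cell shapes.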